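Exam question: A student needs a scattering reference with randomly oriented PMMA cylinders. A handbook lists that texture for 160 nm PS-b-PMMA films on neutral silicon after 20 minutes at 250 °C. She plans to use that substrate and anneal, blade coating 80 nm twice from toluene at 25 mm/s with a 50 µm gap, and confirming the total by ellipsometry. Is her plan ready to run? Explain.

Model answer: The plan matches the final dimensions of a specimen and assumes that the route to them is unimportant. That requires any internal boundary to vanish before structure develops. If the regions on either side order first, their new structure obstructs mixing, and further heating may simply preserve what they began.

Here the boundary lies between the two coats, because blade coating need not redissolve the layer beneath. Each half probably starts to microphase-separate as a thin film. If thin films favour upright cylinders, the expectation is that both sets will stand, line up and fuse. For PMMA cylinders under these conditions, one 160 nm coat is indeed randomly oriented, whereas two 80 nm coats are vertical throughout. Her supposedly random reference would be aligned, making other samples seem less aligned by comparison, and the thickness reading would give no warning.

The plan therefore needs changing, since two identical coats cannot be assumed to order like one of the same total thickness, even after a long anneal. She should adjust concentration and speed to deposit 160 nm in one pass, and then anneal for 20 minutes at 250 °C. Before using the reference, she should infiltrate the PMMA in a spare piece with metal oxide, remove the polymer, and confirm mixed orientations in cross-section.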